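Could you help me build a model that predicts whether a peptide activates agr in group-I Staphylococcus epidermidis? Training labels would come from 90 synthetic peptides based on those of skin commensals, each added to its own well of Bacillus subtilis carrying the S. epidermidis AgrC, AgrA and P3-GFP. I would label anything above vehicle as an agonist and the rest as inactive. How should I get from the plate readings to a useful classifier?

Every one of your labels would come from a well with no cognate autoinducing peptide (AIP) in it. In this receiver, some native inhibitors activate when given alone, while most look inactive. Inhibitors would therefore end up in both classes, and cross-validation against those same labels would not expose the error.

Repair the labels before choosing an algorithm. Adopt the complete established S. epidermidis setup, including its agr proteins and P3 promoter, in tryptic soy broth with 0.01% xylose. Compare uninduced cells, induced cells, and induced cells with S. epidermidis AIP-I. Expect AIP-I to raise the signal more than thirtyfold.

Run each peptide at 1 µM, both by itself and against 200 nM AIP-I, and read at 24 hours. Use four labels. Provisional agonists activate alone without reducing the AIP-I response. Inhibitors only reduce that response. Possible partial agonists activate alone and also reduce it. Peptides that do neither are inactive at this dose.

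Since your predictions concern S. epidermidis itself, confirm the agonist labels and other influential calls in a reporter of that species, and train on the corrected table.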